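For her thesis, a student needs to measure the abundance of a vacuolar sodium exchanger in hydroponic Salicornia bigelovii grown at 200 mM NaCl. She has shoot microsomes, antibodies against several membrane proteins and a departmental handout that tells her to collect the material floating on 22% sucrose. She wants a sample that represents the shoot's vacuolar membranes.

**1. Where would most of her tonoplast end up?**

It would sink past the 22% layer, because it bands at roughly 26–31% sucrose. That range is only an estimate.

**2. How can she establish its actual position?**

She should run a continuous 20–45% (w/w) gradient (100,000 × g, about 14 hours, 4°C). Refractometry and V-ATPase blots of twelve fractions will locate it, while other membrane markers will reveal overlap.

**3. If the peak spanned 27–30%, which steps would suit?**

She could layer 25% over 32% and recover the vesicles trapped between them.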